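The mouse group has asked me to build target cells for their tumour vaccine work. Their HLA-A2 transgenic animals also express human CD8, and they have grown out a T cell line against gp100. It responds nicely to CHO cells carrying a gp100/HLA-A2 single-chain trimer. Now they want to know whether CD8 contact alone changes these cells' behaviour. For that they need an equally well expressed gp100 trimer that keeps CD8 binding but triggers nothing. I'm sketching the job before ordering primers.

What matters most is choosing a mutation that removes activation completely. Merely weakening the ligand won't do, because T cells need so little of it. I'll lead with V152E, a valine-to-glutamate change at position 152 of the mature heavy chain, which is capable of silencing TCRs of unrelated specificity.

Someone will suggest K66A from the hotspot maps. Those maps travel badly between peptides, so it may well still stimulate. It can also leave less trimer on the surface, and I can't count on the peptide linker to rescue that. I'm ruling out D227K/T228A as well. It destroys the CD8 contact they want to study, and it stimulates again if nonstimulatory A2 is on the same cell.

I can't promise V152E will suit this mouse TCR, as only two specificities support it, both with trimers in CHO cells. My order of work is therefore as follows.

1. I'll make V152E and, funds permitting, several other helix mutants, all with gp100 so that a loss of response is visible.
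2. I'll screen transient transfectants in a roughly three-hour coculture. A candidate survives only if CD107a, IFN-γ and TNF are each no higher than against untransfected targets.
3. I'll challenge the survivor again as a stable clone, with HLA-A2 high and equal to wild type. Should I use a TCR-like antibody to confirm display, I'll stain an irrelevant-peptide trimer too, because dense HLA can produce false positives.
4. I'll test coagonism by expressing a nonstimulatory trimer bearing the mutation together with a little unmutated gp100 trimer. A stronger response than the agonist gives alone will indicate working CD8 engagement.

The mouse group should know that this same enhancement makes the mutant unsuitable as inert filler beside agonist. I'll also tell them that the peptide might sit differently, that I won't have measured TCR binding directly, and that their H-2 molecules would need a separate screen.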